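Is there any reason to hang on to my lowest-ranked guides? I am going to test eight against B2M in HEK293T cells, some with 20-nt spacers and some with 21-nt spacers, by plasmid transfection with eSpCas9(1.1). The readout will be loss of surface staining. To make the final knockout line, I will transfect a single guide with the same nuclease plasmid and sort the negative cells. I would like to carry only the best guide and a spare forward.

You can drop them. Your screen uses the same nuclease as your final experiment, so it measures the activity you need.

Discarding poor cutters is a mistake when a nuclease screen is used to choose guides for paired D10A nicking. A guide that does badly with eSpCas9(1.1), including one with a 21-nt spacer, can be effective with the corresponding nickase and a second guide on the other strand. People making that kind of edit should judge the pairs themselves.

You will be making your line with one guide and the nuclease. Both cutting domains have to work with that guide, and there is no partner to help. A low score is therefore a sound reason for rejection, whatever the spacer length.

Transfect all eight with equal amounts of DNA and include a non-targeting guide to set the staining background. Allow time for the existing surface protein to turn over, then rank the guides by the fraction of B2M-negative cells. Make your line with the top guide and keep the runner-up as your spare.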